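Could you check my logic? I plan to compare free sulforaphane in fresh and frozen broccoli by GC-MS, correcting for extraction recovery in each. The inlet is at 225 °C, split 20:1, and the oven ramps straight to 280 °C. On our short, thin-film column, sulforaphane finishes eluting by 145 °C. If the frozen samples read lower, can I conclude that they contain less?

Unequal extraction would be the usual objection, but your recovery correction covers it. You are also heating a fragile molecule in order to see it, and an energetic measurement can change its subject. Crystallographers meet this when a bound quinoline N-oxide rearranges, probably under the X-rays used to image it.

For that to happen, the molecule must be present while conditions are harsh. Sulforaphane lingering in a hot column becomes 3-butenyl isothiocyanate, leaving a smaller peak with a broad hump before it. But column breakdown is undetectable at 150 °C, and yours has left by 145 °C, so the remaining ramp never touches it. Your inlet should cost under 1%. Keep your program, and read a reproducibly lower result as less free sulforaphane.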